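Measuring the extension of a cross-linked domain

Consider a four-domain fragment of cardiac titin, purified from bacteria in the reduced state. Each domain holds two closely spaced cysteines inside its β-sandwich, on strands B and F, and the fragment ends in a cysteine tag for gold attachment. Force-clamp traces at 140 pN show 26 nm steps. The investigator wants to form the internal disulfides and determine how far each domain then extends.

Close spacing does not ensure reaction. Hydrogen peroxide readily oxidizes exposed thiols, but pairs inside a fold can remain largely reduced for days, probably because it reaches them poorly. A copper catalyst allows most to convert overnight.

Remove reductants and chelators, then incubate overnight with 1 mM CuCl₂ and 0.3% peroxide. Compare aliquots at 4 °C and room temperature, using the warmer condition if conversion in the cold is poor. Next apply 20 mM TCEP on ice for 30–60 minutes, which frees the tag while leaving well-buried bonds intact. Finish with size exclusion into 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA.

A B–F bond should shorten the step to about 10 nm. Estimate conversion as the share of unfolding steps that are shortened, with untreated fragment as the reference, and hold the force long enough for reduced domains to open too. Experience with this recipe is limited to a few titin constructs, and it can damage side chains, so also examine intact mass and aggregation.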